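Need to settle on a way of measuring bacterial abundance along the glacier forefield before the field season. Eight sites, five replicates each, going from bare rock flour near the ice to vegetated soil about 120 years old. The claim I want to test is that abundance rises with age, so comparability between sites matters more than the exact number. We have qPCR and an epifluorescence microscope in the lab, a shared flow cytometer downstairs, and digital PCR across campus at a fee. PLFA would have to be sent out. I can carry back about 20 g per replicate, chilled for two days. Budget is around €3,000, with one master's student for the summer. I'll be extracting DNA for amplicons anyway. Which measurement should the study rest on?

I'd rest it on 16S qPCR, expressed per gram of dry soil and corrected for extraction recovery. It uses the DNA you're already making, and 40 samples should fit comfortably within your budget and the student's summer.

The main risk is that recovery changes with age, since rock flour binds DNA and older soils carry inhibitors. Add a known amount of whole cells of an organism absent from your sites before lysis, and measure it with a specific assay. Extract 0.5 g throughout, randomize batches, include blanks, and run triplicates, checking inhibition with a tenfold dilution. Freeze subsamples on return and dry 5 g for moisture content.

Pilot some rock flour beforehand if you can. If it reads near the blanks, use more material and a phosphate-based lysis buffer across all sites. If spike recovery stays poor, try washing the cells off and beating them without the solids, which can lose you more DNA than their attached cells add. Results with this are mixed, so compare spike recovery and native 16S yield in both young and old material before adopting it throughout. Digital PCR is worth the fee only if inhibition or low counts persist.

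Because 16S copies per cell vary, back up the trend with microscope counts on three replicates from young, middle and old sites, fixed in the field. Mineral particles make both microscopy and flow cytometry too uneven to be the main measure. PLFA is the better cross-check if living biomass matters, but it needs prompt freezing and may be undetectable near the ice.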